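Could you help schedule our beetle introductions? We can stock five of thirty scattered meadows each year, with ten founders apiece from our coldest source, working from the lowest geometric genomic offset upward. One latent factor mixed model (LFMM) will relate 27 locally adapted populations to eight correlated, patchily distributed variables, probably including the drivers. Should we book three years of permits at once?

Your calendar depends on a model that must apportion effects among related measurements from a small sample. Such models readily overstate one effect and compensate with another, and the errors stop cancelling when new cases combine the measurements differently.

Your meadows are those new cases. Some will probably receive inflated offsets, so excellent habitat could wait until year three or miss the list altogether.

Before booking, fit each standardized variable in its own LFMM and assemble the effects into B, with L SNP rows and a column per variable. Score each meadow as dᵀBᵀBd/L, with d its environmental differences from the source. Despite repeating shared effects, this tends to order sites better, although it lacks field validation. Compare it with squared Euclidean distance, refit without each population, and book first the meadows that consistently score low.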